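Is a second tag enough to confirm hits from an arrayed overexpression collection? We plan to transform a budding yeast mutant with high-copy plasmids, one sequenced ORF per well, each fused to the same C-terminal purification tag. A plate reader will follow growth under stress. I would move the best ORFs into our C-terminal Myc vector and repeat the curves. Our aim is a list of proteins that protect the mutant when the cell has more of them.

Retest each hit as a full-length, untagged gene. Clone it with its native promoter and 3′ UTR into the same high-copy backbone, and run it on one plate with empty vector, the collection plasmid and any Myc version.

Swapping tags falls short because unrelated tails can have the same effect. The kinase Sgv1 suppresses the caffeine sensitivity of histone H3K36R yeast when it carries a vector-derived tail or Myc, while the wild-type gene does not. Whether your ORFs behave that way needs checking, but all of them have altered C-termini, and a plate reader cannot tell you which feature is responsible for growth.

Sequence the junctions too, and translate through the linker and tag to the first stop, so you know every residue added or removed.

Comparable untagged rescue supports ordinary dosage suppression. Keep any candidate that fails, since promoter or UTR differences could be responsible, and compare tagged and untagged versions with those held constant. Put the untagged rescuers on your list of protective proteins, and report the others as the specific fusions that worked.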